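A failed point mutant does not prove a domain is required

When the human ubiquitin ligase DTX2 is overexpressed in HEK293T cells, it binds tankyrase and monoubiquitylates a co-expressed tankyrase fragment even with both of its poly(ADP-ribose)-binding WWE domains deleted. Full-length DTX2 with a tryptophan changed to alanine in each domain (W24A/W114A) binds less than wild type and does not induce the modification. The catalytic core alone (residues 384-622) does not bind. The usual reading of either failure is that the WWE domains are required, which would make you miss that the protein can work without them.

Why the point mutant fails is unproven. Its damaged domains could misfold or obstruct the rest of the protein. Alternatively, intact DTX2 could really need them, for example to relieve a self-inhibition that deletion also removes. The core probably fails because it lacks the adjoining proline-rich region of about 200 residues.

To test whether DTX2 can work without its WWE domains, delete residues 1-175 and keep 176-622, which includes that region. Measure binding and modification separately. A workable recipe is co-immunoprecipitation for binding and a tagged-ubiquitin pull-down blotted for tankyrase for modification, with wild-type, no-added-ligase and inactive RING (C412A/C415A) controls.

An active deletion shows that the remainder is sufficient in that assay. It does not show that the intact protein makes no use of the domains, and the isolated WWE domains do bind tankyrase. The deletion works when overexpressed in cells that still contain native DTX2. Whether it works at natural levels or on other substrates is unproven.

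Relatives differ. DTX3 has no WWE domains, and its core alone binds and modifies tankyrase, so a bare core does not always fail. DTX3L does not bind, either whole or as a core. The mismatch between point mutant and deletion is unproven in other proteins, but by default do not call a domain required from a point mutant or bare core alone.

To check your own protein, express wild type, point mutant, deletion and empty vector side by side at two or three doses. The first deletion to try removes only the domain. Compare activity above the empty-vector background at matched levels of soluble protein. If the deletion fails or works only when more abundant, do not call the domain dispensable, and confirm folding before calling it required. If it works at matched levels, report the remainder as sufficient in that assay, even if the point mutant fails.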